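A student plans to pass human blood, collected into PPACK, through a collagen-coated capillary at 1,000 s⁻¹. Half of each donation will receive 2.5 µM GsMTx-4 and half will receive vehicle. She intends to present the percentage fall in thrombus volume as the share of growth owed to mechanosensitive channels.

**Why might her figure be too high?**
GsMTx-4 also weakens P2X1 calcium responses by roughly 40% in washed platelets, and presumably acts similarly in blood, where P2X1 helps thrombi grow.

**What should she run?**
She needs four donor-matched arms, a design that works in this assay: vehicle, 2.5 µM GsMTx-4, the P2X1 antagonist NF449 at 1 µM, and both together.

**What should she report?**
GsMTx-4 against vehicle gives the total effect. The combination against NF449 tests action beyond P2X1. She should state both reductions and their denominators, treating neither as the definitive mechanosensitive share.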